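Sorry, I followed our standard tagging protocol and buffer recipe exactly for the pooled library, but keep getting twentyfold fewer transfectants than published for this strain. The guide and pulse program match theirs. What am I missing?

My first suspect is the buffer. If this is Leishmania, homemade Tb-BSF suits tagging but can give roughly twentyfold fewer transfectants than Lonza's Basic Parasite Nucleofector kit on the same program. Compare buffer, cuvette, cell number, DNA amount and how they counted transfectants.

Next, transfect one proven tagging construct in your buffer and in the kit, alongside the pool, since the gain is uncertain outside L. mexicana. Use mid-log cells and plate dilutions straight after recovery.

If the kit rescues it, switch, using its own cuvettes, each with 10⁸ cells in 100 µl reagent plus 10 µg each of donor and guide template in 20 µl total. If only the pool is poor, check donor concentration, integrity and homology arms. If everything is poor, try an early-passage stock, confirm Cas9 or Cas12a expression, and check that selection isn't too early or too harsh.

Should the gap persist, ask the authors for their cells, and pool more transfections meanwhile to reach your coverage.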